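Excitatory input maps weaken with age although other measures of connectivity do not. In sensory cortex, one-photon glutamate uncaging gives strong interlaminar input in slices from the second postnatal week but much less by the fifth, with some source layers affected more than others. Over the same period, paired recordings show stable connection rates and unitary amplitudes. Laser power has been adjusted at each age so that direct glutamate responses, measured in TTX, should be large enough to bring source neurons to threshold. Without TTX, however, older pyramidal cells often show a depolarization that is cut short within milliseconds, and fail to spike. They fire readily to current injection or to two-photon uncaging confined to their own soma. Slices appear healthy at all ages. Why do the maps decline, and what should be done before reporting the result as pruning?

The likeliest cause is maturing perisomatic inhibition. One-photon uncaging also excites nearby parvalbumin (PV) interneurons, which fire first and cut the pyramidal depolarization short, so fewer source cells fire, unevenly across layers. TTX calibration hides this, while current injection and somatic two-photon uncaging bypass it.

To check, record older source cells near 0 mV and look for short-latency, flash-evoked IPSCs. Then, in separate cell-attached recordings, test whether locally puffed gabazine (about 10 µM) restores spiking. Bath application risks epileptiform activity.

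Next, map older PV-Cre mice expressing halorhodopsin, with and without 593 nm light from 7 ms before to 60 ms after each flash. Confirm PV silencing across the grid. Recovered input implicates inhibition, though these maps remain lower bounds.

Measure excitation profiles without TTX for every layer and age, under the same illumination, and remap with spike output matched. More power may just recruit more inhibition, so fall back on two-photon stimulation or soma-targeted opsin in pyramidal cells.

Report pruning only if the decline survives matched firing and has anatomical support. Your paired recordings currently argue against it.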